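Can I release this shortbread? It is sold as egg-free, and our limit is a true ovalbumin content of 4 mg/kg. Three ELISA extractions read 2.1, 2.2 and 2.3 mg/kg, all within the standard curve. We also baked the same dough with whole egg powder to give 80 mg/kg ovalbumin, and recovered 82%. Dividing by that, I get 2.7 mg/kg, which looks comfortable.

ELISA recovery from baked food can fall with concentration, from roughly 80% at your reference's level to roughly 40% at traces, even with agreeing replicates. Your lot fails below 2.2/4, or 55% recovery, so hold it. Those figures rest on limited evidence, so measure your own. Bake a blank and references at 2, 4, 8 and 20 mg/kg, adding egg to the dough. Extract them alongside the sample and interpolate between the bracketing readings. Release only if the lot reads below an independently prepared 4 mg/kg reference by more than the measurement uncertainty.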